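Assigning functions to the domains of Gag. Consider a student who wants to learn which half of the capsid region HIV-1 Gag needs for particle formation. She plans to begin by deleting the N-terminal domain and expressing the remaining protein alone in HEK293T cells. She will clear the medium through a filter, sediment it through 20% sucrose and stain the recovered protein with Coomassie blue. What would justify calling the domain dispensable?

The claim requires seeing particles. This particular mutant yields a visible band from HEK293T medium, but its producer cells bear large, dense membrane patches and no recognizable particles. Sedimentation therefore makes a severely defective protein appear competent. What transports the protein into the pellet remains unidentified.

The proper experiment pairs each pellet with cells from the same transfection and includes full-length Gag and empty vector. Cells are fixed after 48 hours in 2.5% glutaraldehyde, and sections 60–80 nm thick are examined in the electron microscope at 50,000×. Full-length Gag should give spheres roughly 100 nm wide. If it does not, the experiment is repeated.

A mutant whose band is accompanied by spherical buds and free particles is accepted as forming virus-like particles. The stronger negative claim, that no particles leave the cell, also requires images of mutant and control pellets resuspended without detergent. Where the band is accompanied only by patches, the student should report abnormal assembly with release of sedimentable Gag in this system.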